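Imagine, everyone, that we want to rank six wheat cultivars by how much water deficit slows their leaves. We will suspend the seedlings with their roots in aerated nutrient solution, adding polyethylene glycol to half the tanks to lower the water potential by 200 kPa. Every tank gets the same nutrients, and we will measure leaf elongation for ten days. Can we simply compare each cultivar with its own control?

In pots of loamy sand, we would have to pause here. Moderate drying can make that soil about three times as resistant to penetration, and such resistance by itself stunts wheat. But look at where our roots are. They hang in aerated liquid, which cannot harden around them, so a hardening control would add nothing. Keep the solutions at their target strength, divide each cultivar's stressed elongation rate by its control rate, and rank the ratios. Report the lowest as the most sensitive to the water deficit we imposed.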